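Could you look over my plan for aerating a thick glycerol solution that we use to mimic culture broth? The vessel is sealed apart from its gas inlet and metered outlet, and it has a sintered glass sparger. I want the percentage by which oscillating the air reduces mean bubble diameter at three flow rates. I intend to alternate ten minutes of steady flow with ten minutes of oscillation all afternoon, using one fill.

With one fill and one sparger, every steady period except your first would follow oscillation. In sealed cells of imidazolium ionic liquids with 20 µm pore sintered alumina, steady bubbles can be about a third smaller after oscillation than before. Using them as the control can cut the measured difference by half or more. The cause is unsettled. Glycerol and glass may behave differently, but your setup is similar enough to plan around the risk.

1. Fit a clean, dry sparger, and keep oscillation away from it during setup.
2. Run steady air until bubble size stabilizes, then record the diameter and outlet flow. Finish this at all three rates before starting the oscillator.
3. Switch to oscillation and image at each rate, matching the flow at the vessel outlet so that you compare equal gas throughputs.
4. For each rate, calculate the percentage reduction as 100 × (initial steady diameter − oscillatory diameter) / initial steady diameter.
5. Return to steady air at the same outlet rates. Report these readings as a third condition, with the time since switching.
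6. Before each replicate, drain, clean and completely dry the system, then confirm that the original baseline returns.

A fixed rest between periods is no substitute. Recovery time is not established, and the effect may fade in about half an hour or last until cleaning or drying.

If you need to alternate, test it first. Run a clean, dry sparger steadily for the whole planned duration, letting any drift level off. Oscillate, resume steady flow, and size newly detached bubbles for an hour. If they match the baseline while bubbles in the bulk remain small, you need only let the liquid clear. Alternate only if size demonstrably returns to baseline, and allow that delay every time. Otherwise, follow the six steps above.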